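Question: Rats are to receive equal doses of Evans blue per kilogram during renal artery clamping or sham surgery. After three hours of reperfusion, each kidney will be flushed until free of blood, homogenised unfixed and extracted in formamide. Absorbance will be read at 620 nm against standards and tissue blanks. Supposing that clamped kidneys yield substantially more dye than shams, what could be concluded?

Model answer: Protein escape is being inferred from a dye after tissue preparation, so we must consider whether preparation hides the dye. This happens in thin paraffin sections of post-ischemic kidney, where brightfield shows blue vessels but can miss leaked albumin altogether. The suspected causes require either a very short light path or processing baths that carry dye away.

Neither is present. Nothing is sectioned or embedded, and the solvent that removes the dye is the very sample measured, across the width of a cuvette. With blood cleared and background subtracted, the usual interpretation holds. Convert absorbance to micrograms of dye per kidney, compare the groups, and conclude that more dye-labelled albumin has accumulated outside the vessels after ischemia and reperfusion.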